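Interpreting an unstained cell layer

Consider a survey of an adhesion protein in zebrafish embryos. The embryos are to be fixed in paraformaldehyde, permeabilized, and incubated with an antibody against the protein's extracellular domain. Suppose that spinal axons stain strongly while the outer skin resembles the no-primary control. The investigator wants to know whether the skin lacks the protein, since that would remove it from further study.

Staining in axons does not prove that the protein is detectable in skin. In Drosophila larval fillets, one antibody against Basigin can miss the epidermis after fixation while still labeling neurons, yet it gives epidermal signal when applied live. The mechanism is unknown, and in zebrafish this is only a risk. It deserves a test here because the epitope is extracellular and a decision rests on the negative.

Divide sibling embryos into two groups. Fix one first. Incubate the other alive in detergent-free primary, then rinse, fix and permeabilize. The fly incubation of 15 minutes at room temperature offers a starting point. Match antibody dilution, permeabilization detergent and imaging, include no-primary controls for both groups, and score the skin itself.

If the fixed-first skin stains, retain that order. If only live staining works, adopt it once knockdown in skin cells reduces the signal, remembering that it misses intracellular protein. If neither works, try another detergent and a reporter or second antibody before dropping the skin from the study.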